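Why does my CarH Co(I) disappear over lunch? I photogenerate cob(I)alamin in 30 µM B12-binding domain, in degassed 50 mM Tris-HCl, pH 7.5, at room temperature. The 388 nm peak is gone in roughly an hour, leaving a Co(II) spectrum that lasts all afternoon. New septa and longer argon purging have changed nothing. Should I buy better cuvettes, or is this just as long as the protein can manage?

Best answer: Change the buffer before buying anything. CarH-bound Co(I) turns into Co(II) faster in Tris than in phosphate without any air being admitted, and about an hour is what you should expect in your recipe. Resealing the cuvette leaves that untouched.

Your product also argues against a substantial leak. Oxygenated buffer takes this Co(I) to Co(III) almost instantly, and air oxidises Co(II) within seconds to minutes. Yours persists, although that cannot exclude trace oxygen.

Exchange the protein thoroughly into 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, because simple dilution carries Tris along. Run a Tris sample beside it with the same pH, ionic strength, temperature, degassing and illumination. Watch 388 nm fall and 475 nm rise. For an exponential decay, fit A(t) = A∞ + ΔA·exp(−kt) and quote ln(2)/k as the half-life under those conditions.

Expect slower loss in phosphate, but measure the gain, since no correction factor is established. Whether Tris itself reacts is uncertain, and the protein may be capable of outlasting even your phosphate value.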